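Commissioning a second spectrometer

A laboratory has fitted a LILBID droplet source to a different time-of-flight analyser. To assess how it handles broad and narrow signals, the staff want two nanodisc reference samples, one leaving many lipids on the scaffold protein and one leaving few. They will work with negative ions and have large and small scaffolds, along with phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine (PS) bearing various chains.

Pair large dioleoyl PC discs with small dimyristoyl PG discs. Short saturated chains nearly halve PG retention, and a smaller scaffold removes several more lipids. Shortening PC achieves little, since its retention stays high. Pairing neutral and anionic dioleoyl lipids also fails, because charge and hydrogen bonding add no retention, leaving PC, PG and PS nearly equal. This pattern rests on one instrument, so verify it at fixed laser energy. For each sample, subtract the bare scaffold's full width at half maximum from the lipid-bearing monomer's, in daltons, and divide by lipid mass.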